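A strip of engineered heart tissue shows its strength by bending two flexible posts. Strips with a mutation in the calcium regulator phospholamban pull weakly, but pull harder when they express a fluorescent calcium sensor, probably because it relieves calcium-driven stress. Healthy strips weaken slightly, so much of the deficit disappears.

In yeast, one deletion in a prion protein enlarges its aggregates. Add a tagged fragment to track them, and the enlargement vanishes, even at ordinary expression levels. The fragment possibly recruits proteins that break aggregates apart.

Both reporters take part in the events they are supposed to witness.

**Exercise**

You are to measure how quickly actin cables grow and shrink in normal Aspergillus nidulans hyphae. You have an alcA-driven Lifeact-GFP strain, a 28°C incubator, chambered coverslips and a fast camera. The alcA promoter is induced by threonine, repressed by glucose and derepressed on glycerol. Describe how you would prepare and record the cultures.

**Solution**

Lifeact binds actin throughout growth, just as the sensor binds calcium and the fragment joins aggregates. It may therefore change cable behaviour without obviously harming the cell. The analogy cannot say how, but Lifeact is known to stabilize cables. Glycerol, the tempting moderate choice, already yields enough to slow elongation about sixfold while colonies reach normal size. You would wrongly describe the cables as slow and long.

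Force and aggregate size can be measured without a reporter, whereas live cables cannot, so here the remedy is a smaller dose. Grow overnight and image in minimal medium with 2% threonine plus 0.01% glucose. This mixture gives less expression than glycerol and largely restores dynamics. Be exact, since threonine alone produces stable meshes and 0.1% glucose leaves almost no signal. Record every 100–200 ms for 30–60 s, expecting cables of 2–5 µm that grow and shrink at roughly 0.4–0.6 µm/s.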